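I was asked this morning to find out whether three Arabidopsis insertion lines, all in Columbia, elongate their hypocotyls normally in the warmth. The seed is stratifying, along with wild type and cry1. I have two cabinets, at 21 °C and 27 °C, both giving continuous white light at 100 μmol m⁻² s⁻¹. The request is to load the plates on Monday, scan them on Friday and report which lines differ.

These seedlings would meet warmth from germination, in bright light, with no night. CRY1 masks the response under that combination, so wild type would lengthen by only about a fifth, leaving me little room to see a defect.

I need to settle intensity, schedule and day length together. Dimming to about 10 should make warm hypocotyls more than twice as long as cool ones. Staying at 100 works very well if everything spends four days at 21 °C before half moves to 27 °C for four more. A week of 8-hour days can roughly triple length even at 150.

Only dimming meets Friday's deadline, so I'll do that. I should then expect cry1 to give a smaller percent response than wild type, as it would after cool pre-growth, although it would exceed wild type under the original plan.

I'll report lengths and 100 × (L27 − L21)/L21, using means of at least 30 seedlings per group in three biological replicates. The evidence for these settings is narrow, so I'll also run both controls at 40 and 100.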